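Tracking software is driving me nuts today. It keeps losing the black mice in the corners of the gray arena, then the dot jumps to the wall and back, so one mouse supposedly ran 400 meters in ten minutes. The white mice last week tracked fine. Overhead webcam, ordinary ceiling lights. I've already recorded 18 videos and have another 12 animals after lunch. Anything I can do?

The tracker is almost certainly mistaking dark corner shadows for your black mice. Your 18 videos are probably recoverable if you can see the mouse by eye.

1. Draw the detection area around the floor, excluding as much wall as possible without clipping the mouse.
2. Use background subtraction with an empty arena image or the video's median frame. Check that detection is set to darker than background after last week's white mice.
3. Tune the threshold on a frame with the mouse in a corner, then set minimum and maximum object sizes.
4. Reject jumps faster than about 1 to 1.5 meters per second and interpolate only gaps under half a second.

Try this on the worst video and watch the overlay. Expect tens of meters in ten minutes. If it still fails, DeepLabCut or SLEAP usually copes after you label 100 to 200 frames, including plenty of corners.

For this afternoon, keep the lighting, arena and camera position the same, since changing light or flooring changes behavior and would split your experiment in two. Record a few seconds of empty arena, lock the webcam's exposure and focus, and run the remaining 12. You can retrack all 30 with the same settings later. Save diffuse lighting and a paler matte floor for the next study.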